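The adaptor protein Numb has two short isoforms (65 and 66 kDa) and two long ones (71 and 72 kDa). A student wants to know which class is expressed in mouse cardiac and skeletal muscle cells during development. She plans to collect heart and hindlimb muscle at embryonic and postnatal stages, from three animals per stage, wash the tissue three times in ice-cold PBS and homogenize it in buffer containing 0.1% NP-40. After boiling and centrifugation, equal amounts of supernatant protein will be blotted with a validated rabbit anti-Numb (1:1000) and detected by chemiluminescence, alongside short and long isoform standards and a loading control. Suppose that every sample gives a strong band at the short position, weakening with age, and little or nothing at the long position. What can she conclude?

The classes differ by about 6 kDa, which a suitable gel resolves, and the standards show both where each runs and that the antibody detects the long forms. The question is how far the tissue pattern can be assigned to muscle cells.

Heart and limb muscle also contain fibroblasts, endothelium and other cells. Their Numb would be a serious complication if both classes appeared, because either band could come from either population. Here, however, the long band is nearly absent from the whole mixture, and adding other cells cannot remove it. For the reading to be wrong, muscle cells would have to contain very little Numb while the other cells supplied nearly all of a strong short band at every stage. Since muscle cells contribute most of the tissue protein, particularly in the heart and after birth, that is unlikely. Long forms in a rare population, such as progenitors, could still be missed.

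Extraction could mislead if mild detergent or boiling selectively lost the long forms. This would require nearly complete loss of one class and good recovery of the other, although they share their membrane-binding region and differ mainly by an insert in the proline-rich region. That is also unlikely, especially if boiling is done in SDS sample buffer.

The decline with age is less specific. Maturing muscle accumulates contractile and metabolic proteins and changes its cellular composition, so a weaker band need not mean fewer molecules per cell. This does not affect the comparison of classes within a lane.

She can conclude that the short class predominates in developing heart and hindlimb muscle, and very probably in the muscle cells themselves, with long forms scarce or below detection. Its abundance relative to extracted protein falls with age. The blot does not distinguish the 65 from the 66 kDa form.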